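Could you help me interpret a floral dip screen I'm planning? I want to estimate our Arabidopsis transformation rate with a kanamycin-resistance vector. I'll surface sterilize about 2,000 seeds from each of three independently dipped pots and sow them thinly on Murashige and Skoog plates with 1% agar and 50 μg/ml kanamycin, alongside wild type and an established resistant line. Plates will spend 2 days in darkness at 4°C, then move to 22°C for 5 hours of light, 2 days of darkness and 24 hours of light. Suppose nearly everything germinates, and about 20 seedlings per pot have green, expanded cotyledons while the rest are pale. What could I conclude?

I first want to know whether anything besides the transgene could decide cotyledon colour. The cold synchronizes germination, the five hours of light trigger it, and the dark spell leaves every seedling elongated and yellow. Greening during the final day then needs plastid protein synthesis, which kanamycin inhibits. The seedlings have been exposed since imbibition, so sensitive ones should stay pale while resistant ones green. I would score cotyledons and ignore hypocotyl length.

Could the handling make true transformants look pale? Harsh sterilization can injure seeds, but near-complete germination argues against that, and a green resistant line would show that the sterilant, medium and light allow greening. Some weakly expressing insertions may be missed, but half would have to be missed to shift the estimate twofold, which seems unlikely with two clean colour classes.

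Could sensitive seedlings escape? The salts and gelling agent can reduce kanamycin activity, as can adding it to very hot medium, but 50 μg/ml in ordinary MS agar is ample, and uniformly pale wild type would confirm that. Thin sowing keeps seeds in contact with the drug. Agrobacterium carried over from dipping is the one thing the wild type doesn't control for, but protecting 20 seedlings per pot would take substantial growth, which is unlikely to go unnoticed or develop in three warm days.

With the controls behaving, I would conclude that all three dips worked and gave about 1% kanamycin-resistant T1 transformants, 20 in 2,000, which is a normal floral dip yield. About 60 in 6,000 gives a rough 95% interval of 0.8 to 1.3% from counting alone. That measures transformants expressing the marker, without establishing copy number or expression of any linked gene. I would move the green seedlings on to grow and use about 1% to plan future screens.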